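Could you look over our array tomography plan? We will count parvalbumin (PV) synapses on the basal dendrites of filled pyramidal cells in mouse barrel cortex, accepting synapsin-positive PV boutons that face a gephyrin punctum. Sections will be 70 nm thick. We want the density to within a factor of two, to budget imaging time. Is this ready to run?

Every synapse must show one particular protein to be counted, so I checked whether that could hurt you. When some real cases lack a required trait, totals fall, and comparisons tilt against the group that lacks it most often. Gephyrin is undetectable at a fifth to a third of somatic PV synapses but only about a tenth of dendritic ones. Comparing those compartments would call for a GABA-A receptor marker and separate detection rates.

You, however, are counting only on dendrites and can tolerate a twofold error. You will probably lose about one synapse in ten, which is far inside that margin. Keep gephyrin as your marker and run the plan as written.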